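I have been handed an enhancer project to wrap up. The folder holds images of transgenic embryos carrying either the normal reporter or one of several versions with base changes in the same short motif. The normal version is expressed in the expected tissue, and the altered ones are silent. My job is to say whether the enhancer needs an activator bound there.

I cannot tell yet, since every substitution might create a damaged complex that shuts down the rest. First I will delete the motif with its surroundings and test everything side by side. Reduced expression would support activating input. If expression persists, I will invert 50–80 bp around the site, with and without a substitution. Activity in both would favor local disruption. However, deletion could also remove a real activator along with its opposing repressor. Before rejecting activation, particularly without rescue, I will mutate neighboring sites alone and with the substitution, looking for increased or recovered expression.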